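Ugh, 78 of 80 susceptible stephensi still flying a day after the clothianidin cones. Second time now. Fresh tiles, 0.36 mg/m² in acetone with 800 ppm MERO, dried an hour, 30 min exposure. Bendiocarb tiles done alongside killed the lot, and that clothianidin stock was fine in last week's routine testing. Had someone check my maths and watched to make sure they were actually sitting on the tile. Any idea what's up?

My bet is that the bottle recipe is simply too weak on tiles. Your 0.36 mg/m² is a bottle dose, and at 800 ppm MERO, tiles can need around a hundred times more clothianidin, so even susceptible mosquitoes survive. Why is unclear. Bendiocarb needs no MERO and transfers roughly by area.

1. Settle the MERO first, since it strongly affects potency on tiles. Start at 2,000 ppm, checking tolerance with MERO-only controls. Fix the volume at 50 mL/m², about 0.57 mL per 12 cm circle, as less volume leaves less oil.
2. Then find the tile dose, because 0.36 will probably still kill few. Try 0.036, 0.36, 3.6, 36 and 360 mg/m² with MERO and timings held constant. Add doses around the transition and confirm near-complete kill on a separate coating batch.
3. Check that the tile isn't soaking it up. If it's unglazed or a water drop darkens it, switch to glass or a fully glazed tile, though both still need recalibrating.
4. Thirty minutes is half the bottle time, and clothianidin kills slowly, so keep today's survivors and controls to 120 hours. With 78 flying, I doubt delay explains everything.

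Alongside, coat a bottle from the same stock using your routine recipe and drying time, and expose for 60 minutes. If that fails too, remake the dilution with fresh, well-mixed MERO. If only the bottle works even against the top tile dose, stay with bottles. Use them for formal resistance reports anyway, as tiles have no validated discriminating dose.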